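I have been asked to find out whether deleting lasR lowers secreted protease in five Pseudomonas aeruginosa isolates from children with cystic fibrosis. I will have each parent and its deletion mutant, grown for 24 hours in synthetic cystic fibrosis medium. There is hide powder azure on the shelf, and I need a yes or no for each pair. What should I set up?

Hide alone won't settle this. In some clinical backgrounds it misses the lasR protease loss, for unknown reasons, even though casein and elastin degradation fall by about two-thirds or more. A successful PA14 control wouldn't vouch for my five.

I'll spot density-normalized filtrates on disks on skim milk agar and compare each mutant's clearing with its parent's, including diluted parent filtrate to check that the zones respond. I'll keep hide only for pairs where it shows the same loss. If milk clearing drops and hide stays level, my answer is yes.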